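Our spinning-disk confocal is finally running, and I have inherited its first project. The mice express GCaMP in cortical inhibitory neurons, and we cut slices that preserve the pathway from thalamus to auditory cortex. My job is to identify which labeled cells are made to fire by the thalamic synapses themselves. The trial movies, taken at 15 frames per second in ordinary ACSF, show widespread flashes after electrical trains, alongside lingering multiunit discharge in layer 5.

A different microscope and indicator leave the circuit problem intact. The discharge signals UP states, and my frames cannot distinguish their spikes from direct ones. Weaker shocks are unlikely to help, because auditory networks often ignite before short-latency spikes appear. Support for that is slim, so I will compare the thresholds myself.

I want one current that passes two tests. With four pulses at 40 Hz, it must consistently produce UP states in ordinary ACSF. It must then produce none, with the early field potential intact, in 4 mM CaCl₂ and 4.2 mM MgCl₂ without phosphate or sulfate. I will map in that second solution, averaging nine trials at minimum and scoring ΔF/F beyond three baseline standard deviations.

The usual 130 ms window suits OGB-1, so cell-attached recordings must establish my window and sensitivity. GCaMP at this speed could miss single spikes, and elevated divalents could silence marginal cells. Those recordings will also test for latencies under 10 ms with submillisecond jitter. Last come washout to verify recovery and CNQX plus APV to flag antidromic responses.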